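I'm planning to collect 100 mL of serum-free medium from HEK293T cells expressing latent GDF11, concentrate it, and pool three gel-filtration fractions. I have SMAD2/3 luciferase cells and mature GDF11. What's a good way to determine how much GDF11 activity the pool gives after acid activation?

You have an incomplete purification feeding an unselective detector, so fellow passengers can be mistaken for product. People labelling virus-like particles meet this when co-purified vesicles take up dye and make the bulk labelling look excellent.

Your passengers are host proteins, and the reporter also detects TGFβ and activins. Acid-treated medium can signal without any expressed ligand, perhaps through latent TGFβ, so direct interpolation may read high despite a quiet untreated control and a convincing titration.

Measure the portion that GASP1, a selective antagonist, eliminates. Hold your pool, a matched empty-vector purification and buffer at pH 2.5 for an hour, then neutralize. Assay below saturation with and without 100 nM GASP1, convert to GDF11 equivalents, and only then subtract. What resists should resemble the mock. Back this up by giving unacidified complex to reporter cells expressing its activating protease, TLL2.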